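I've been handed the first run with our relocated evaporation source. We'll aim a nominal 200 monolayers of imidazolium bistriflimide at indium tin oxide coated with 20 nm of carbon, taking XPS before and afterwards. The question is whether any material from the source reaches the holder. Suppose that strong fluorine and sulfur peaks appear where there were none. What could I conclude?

I'm putting liquid onto a lightly attached layer, and such layers don't always stay put. Microneedles can likewise lift out of skin beneath a drug solution, so that a failed attachment passes for an impermeable drug. This carbon may well open at 200 monolayers. In a wetting experiment, I could then mistake droplets on oxide for droplets on carbon.

But that mistake needs a conclusion that depends on which solid the liquid touches. Mine concerns only arrival. Rearranging carbon cannot create fluorine or sulfur, and the anion contains both, wherever it settles. I would conclude that material from the source reaches the holder. I'll use the planned dose, compare the two spectra and record the result, without adding any microscopy of the coating.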